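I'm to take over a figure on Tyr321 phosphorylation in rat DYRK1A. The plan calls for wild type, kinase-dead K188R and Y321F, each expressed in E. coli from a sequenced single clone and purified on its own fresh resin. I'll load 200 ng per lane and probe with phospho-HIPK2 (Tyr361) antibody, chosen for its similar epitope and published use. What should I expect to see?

Wild-type carryover into the mutants would be most people's first worry, but separate clones and fresh resin take care of that. What gives me pause is that the case for the antibody is all about what it should bind, with nothing about what it should ignore. When a protein carries the same modification in several places, a probe may recognise more than one. Killing the enzyme hides this, since those places all go blank together.

So wild type should be positive and K188R negative, whichever phosphotyrosines are being read. Those lanes would support tyrosine autophosphorylation, and calling it all Tyr321 could exaggerate the loop's contribution. Only the third lane tests the residue.

I couldn't deduce that lane from first principles, but the answer is known for this antibody: it still detects bacterially expressed Y321F, probably through other autophosphorylated tyrosines. I should expect a band there, and I shouldn't throw out a good preparation because of it. Nor can I subtract it from wild type to get occupancy, as the substitution may alter activity too.

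I'll run the three together, add total-protein and general phosphotyrosine blots, and describe this antibody as not site-specific. To keep Tyr321 in the figure's title, I'll need either tandem mass spectrometry or another antibody that detects wild type and loses Y321F while the mutant remains phosphorylated elsewhere.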